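Force-field benchmarks are meant to find which description of atomic forces best reproduces real protein structures. I've been reading why rerunning one protein can't settle this: variation between proteins can outweigh the gap between force fields, and the reruns never sample it. My general note is that precision within one test bed says little about moving to another.

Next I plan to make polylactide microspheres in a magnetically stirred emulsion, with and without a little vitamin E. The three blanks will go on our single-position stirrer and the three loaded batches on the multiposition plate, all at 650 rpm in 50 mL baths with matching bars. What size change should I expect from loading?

My test beds are the stirrers, and my batches are the reruns. Worse, I'd be changing test bed along with treatment. An equipment offset of either sign would read as a convincing vitamin effect, so I can't predict the result as planned.

For PEG-PLGA, stirrer models at matching rpm can differ by around a third in particle diameter, on sparse evidence and for unconfirmed reasons. I can only suspect this for polylactide, but tidy triplicates or a 1/rpm estimate won't exclude it. Running blanks on both machines would test it. Unlike the modellers, I don't need dozens of test beds for my narrow question. I'll make all six batches on the single-position stirrer, with the same vessel and bar.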